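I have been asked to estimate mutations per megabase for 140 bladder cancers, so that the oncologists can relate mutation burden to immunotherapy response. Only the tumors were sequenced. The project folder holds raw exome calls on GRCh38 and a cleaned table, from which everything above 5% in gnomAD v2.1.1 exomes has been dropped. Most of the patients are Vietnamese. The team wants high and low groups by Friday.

Before I divide by megabases, I need to trust the count. That old release can lack even very common coding alleles, and each one it missed is now being counted as a mutation. Lowering the cutoff would not catch an allele that has no entry.

I will return to the raw calls, normalize them and attach current East Asian frequencies, storing missing values separately from zeros. A variant goes if it exceeds 5% anywhere among gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes and a Vietnamese panel.

I expect the exome update to matter most, perhaps increasing removals by tens of percent. That is not established for our population or pipeline, so I will compute 100 × (new removed − old removed) / old removed on the same calls and see who changes burden group.

Some removals could be real mutations, so I will inspect their database quality flags and allele numbers. Rarer inherited variants will also remain. I will flag any survivor with a 40–60% allele fraction in over half its carriers, and call the burdens provisional until we have matched normals.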